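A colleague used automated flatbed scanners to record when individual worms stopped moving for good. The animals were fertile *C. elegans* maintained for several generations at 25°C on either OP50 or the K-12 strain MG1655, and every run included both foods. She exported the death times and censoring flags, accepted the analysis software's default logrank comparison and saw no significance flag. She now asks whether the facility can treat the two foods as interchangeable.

That conclusion is premature. However deaths are recorded, these diets mainly affect young adults, and later convergence can hide a sizeable lifespan difference from logrank. Its p-value sets no ceiling on that difference.

She should apply the generalized Wilcoxon test, which weights deaths by pooled survival: `survdiff(Surv(time, dead) ~ food + strata(run), data = scans, rho = 1)` in R. She should report both tests and a confidence interval for the difference in Kaplan-Meier means. The added test must be labeled post hoc, then prespecified for a fresh confirmatory run.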